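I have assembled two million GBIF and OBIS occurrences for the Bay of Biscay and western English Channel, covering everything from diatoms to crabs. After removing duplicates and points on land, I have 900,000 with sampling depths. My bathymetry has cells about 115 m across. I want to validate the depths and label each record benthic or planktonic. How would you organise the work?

These records begin as grabs, trawls and tows, often with one position and depth copied to every species caught. The grid is made separately and smooths the bottom within each cell. A valid grab at 83 m can therefore meet an 81 m pixel, and strict deletion erases its entire species list.

Be prepared for around 450,000 failures, concentrated on the shelf, and a benthic share among survivors of only several percent. Evidence from different regions is uneven, so rehearse these steps on randomly chosen records.

1. Draw the 500 m contour and discard records on its shallow side that report greater depths. This should remove only a few per thousand.
2. Zone records lacking depth by location, flagging them for coverage work.
3. Calculate d as sampling depth minus bottom depth, both positive downward. Taking t from reported depth accuracy, assign planktonic below −t and benthic from −t to t. Set larger values aside without deleting them.
4. State the contour and pixel results separately, map the failures, and repeat with other tolerances.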